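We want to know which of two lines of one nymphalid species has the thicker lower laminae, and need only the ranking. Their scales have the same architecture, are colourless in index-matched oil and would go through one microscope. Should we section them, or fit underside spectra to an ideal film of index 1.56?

Pigment might worry you, but the lack of colour in oil disposes of that.

Fitting does mean inferring a dimension through a simplified model, which can bias every estimate in one direction. In butterfly laminae, spectral features can sit 40–80 nm redward of predictions from sections, making fitted thickness 20–25 nm too large. Tilt and coating don't explain this, and labs' findings are mixed, so anyone quoting absolute thickness should check against sections.

To mislead you, though, the bias would have to change which line comes out ahead. Adding the same amount to both cannot do that. Use the spectra, measure several individuals per line with the same settings and scale type, and report which line is thicker.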